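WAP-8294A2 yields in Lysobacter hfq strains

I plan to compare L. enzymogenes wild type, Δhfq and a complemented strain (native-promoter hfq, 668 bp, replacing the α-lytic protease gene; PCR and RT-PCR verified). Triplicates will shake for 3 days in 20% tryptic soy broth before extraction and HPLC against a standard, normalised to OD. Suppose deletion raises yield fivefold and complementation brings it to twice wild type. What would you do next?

I would take this as evidence that Hfq restrains WAP-8294A2 production, and next find out at what level it acts. Measure the biosynthetic gene transcripts by RT-qPCR in all three strains on days 1, 2 and 3, alongside yield. Higher transcript levels in the mutant would point to transcription or RNA stability, while unchanged levels would point to translation, precursor supply or export.

The fivefold increase comes from a comparison in which both strains retain the protease gene, and restoring hfq removes three quarters of the excess. For protease loss to mimic that rescue, it would have to cut yield by about 60% on its own. That is unlikely, because this secreted digestive enzyme has no expected role in nonribosomal peptide assembly, and tryptic soy broth already supplies digested protein. If it degraded the antibiotic, losing it would raise yield, which is the opposite of rescue.

The remaining twofold excess is ordinary for complementation at another locus, where expression may be lower. Including hfq in the same RT-qPCR run will show whether it is.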